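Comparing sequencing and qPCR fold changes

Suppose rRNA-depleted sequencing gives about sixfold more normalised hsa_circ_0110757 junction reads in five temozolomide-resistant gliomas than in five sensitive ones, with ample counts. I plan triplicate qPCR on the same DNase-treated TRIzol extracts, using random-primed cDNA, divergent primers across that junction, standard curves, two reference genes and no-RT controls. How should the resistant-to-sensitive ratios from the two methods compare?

Both methods count molecules carrying the same junction in the same extracts. Neither rRNA depletion nor random priming requires a poly(A) tail, so both retain circles. Their detection efficiencies differ, but these largely cancel when resistant samples are divided by sensitive ones within each method.

The junction could in principle come from a linear transcript made by trans-splicing or a genomic rearrangement. To make the ratios disagree, though, that transcript would have to be counted by one method and missed by the other. It would yield junction reads and amplify with the divergent primers just as a circle does, so its origin has no bearing on this comparison.

With ample counts, standard curves and stable reference genes, what remains is ordinary measurement and normalisation error. A sixfold difference is about 2.6 cycles, and an error of half a cycle would put it at roughly four- to eightfold.

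The two ratios should therefore agree, with qPCR also showing about sixfold more junction-containing RNA in the resistant gliomas.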